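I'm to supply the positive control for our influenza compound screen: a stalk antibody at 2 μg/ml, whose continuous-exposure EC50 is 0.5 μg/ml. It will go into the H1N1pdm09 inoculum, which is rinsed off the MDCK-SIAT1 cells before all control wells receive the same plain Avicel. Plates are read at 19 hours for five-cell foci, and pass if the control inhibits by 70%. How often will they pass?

The dose was chosen from a long exposure and is being used for a short one. Where the signal builds through repeated cycles, a potency figure includes everything the inhibitor does in all of them. I can't assume that it carries over to treatment of the first cycle alone.

Four times the EC50 sounds comfortable, but after my rinse nothing stops a successfully infected cell from seeding its neighbours. Antibody left in place would probably catch new HA at the cell surface and keep some clusters too small to count. Going by the single stalk antibody with evidence on this, washout could move my EC50 to about 5 μg/ml. My control would then inhibit by less than half, most plates would fail, and we'd be throwing away sound screening data.

What I need to protect is the overlay dose, since that can supply nearly all of a stalk antibody's potency even without preincubation. I'll make a separate 0.5% Avicel overlay for the positive wells, with antibody at a final 2 μg/ml. Before screening starts, I'll run triplicate titrations with continuous, overlay-only and washout exposure, the last reaching 50 μg/ml. Those should show whether 2 μg/ml clears 70%, and whether I can dose the control through the overlay alone.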